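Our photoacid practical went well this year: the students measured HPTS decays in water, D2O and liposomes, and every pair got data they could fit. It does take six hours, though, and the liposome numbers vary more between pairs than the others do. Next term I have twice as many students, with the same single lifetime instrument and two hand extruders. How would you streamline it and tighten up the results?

I'd take liposome preparation out of the class and supply one shared batch, which removes the extruder queue and probably most of the variation.

- Extrude the day before and refrigerate. POPC avoids leakage from crossing a phase transition on warming.
- Remove free dye by gel filtration shortly before each session. HPTS trapped in POPC vesicles can transfer its proton more slowly than free dye, so leftover or leaked dye pulls each pair's result towards the water value by a different amount.
- Stagger pairs through 30-minute instrument slots, with the others fitting data or practising extrusion on spare lipid.
- Provide ready-made solutions, keeping the D2O tightly capped.
- Fix the wavelength, temperature, peak counts, fitting model and window, and record one instrument response per session.

Trial it once yourself, aiming for three hours per pair, and keep your decays as backups. Check the slowdown against free dye in the same buffer, and that it lasts until the final slot. If instrument time is still short, have each pair measure liposomes plus one solvent and pool the results.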